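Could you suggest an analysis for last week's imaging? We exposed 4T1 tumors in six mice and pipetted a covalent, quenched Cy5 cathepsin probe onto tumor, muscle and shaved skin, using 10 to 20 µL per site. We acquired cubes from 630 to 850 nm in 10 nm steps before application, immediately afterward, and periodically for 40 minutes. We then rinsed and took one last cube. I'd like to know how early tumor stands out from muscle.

You rinsed only at the end, so the whole time course includes intact probe. Its residual glow matters most in the early frames you care about, where one Cy5 spectrum would credit muscle with activation and flatten the contrast.

1. Extract each mouse's autofluorescence and the stage spectrum from its pre-probe cube.
2. Define intact probe from the earliest treated skin. Avoid early tumor, which can activate probe within a minute.
3. Define activated probe from tumor at its maximum, then remove the corresponding autofluorescence from both probe references.
4. Unmix all cubes against these four fixed spectra, allowing no negative weights.
5. Total the activated channel at each site, subtract its pre-probe value, and divide by area and volume. Plot tumor and muscle to see when they diverge.

Analyze the rinsed cube separately, since washing can remove half or so of the signal.

Before quoting a time, confirm that the normalized probe spectra differ more than replicates, that skin stays low, and that an inhibitor suppresses the rise. The advantage over baseline subtraction is unmeasured, so rerun without the intact component and see whether your answer moves.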